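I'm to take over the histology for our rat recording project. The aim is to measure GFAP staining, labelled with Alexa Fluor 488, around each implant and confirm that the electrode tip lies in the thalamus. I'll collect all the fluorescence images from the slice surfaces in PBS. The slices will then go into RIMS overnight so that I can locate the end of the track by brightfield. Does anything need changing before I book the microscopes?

Seeing Alexa Fluor 488 and RIMS in one protocol makes me check the order of work. Iohexol in RIMS dims that dye, as it does fluorescein and rhodamine. If I had to measure faint astrocyte processes in the cleared slices, I'd want to try a medium with less iohexol, such as OPTIClear, on leftover tissue first.

Here, though, every fluorescence image is saved while the slices are still in PBS. They meet iohexol only afterwards, and nothing it does to the dye can alter those files. The remaining job uses transmitted light, for which I just need tissue clear enough to show the track. A comparison of media would use up slices without improving either measurement.

What the job does need is ordinary care. I'll keep exposure and gain the same across animals, check for saturation, and make sure each GFAP image is usable before its slice leaves the buffer. I'll also record slice order and orientation so the two image sets line up.

I'm booking both microscopes and using RIMS as written.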